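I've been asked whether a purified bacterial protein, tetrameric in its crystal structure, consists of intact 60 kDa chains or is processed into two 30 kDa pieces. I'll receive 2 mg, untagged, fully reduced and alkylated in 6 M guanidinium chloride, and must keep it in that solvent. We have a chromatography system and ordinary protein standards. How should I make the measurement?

Size exclusion is the obvious choice, though it means inferring identity from mobility. That can conceal things, as when an opened circular plasmid joins a linear one in a single gel band. With native proteins, compactness can disguise a hexamer as the crystal's tetramer, and a strain's extra cysteine can change the assembly.

Those errors require folded shapes or associated subunits. My sample will have neither. Its cysteines are blocked, and in concentrated guanidine the chains behave as separate random coils, whose size follows their length.

I'll use a column suited to unfolded chains of this range, equilibrated in 6 M guanidinium chloride. I'll calibrate with reduced, alkylated standards in the same solvent, plot log mass against elution volume, and read off whether the chains are nearer 30 or 60 kDa.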